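Fungal geneticists might reasonably assume that two secreted proteins which can replace each other will accept the same tag. In fact, one can stay active while the other loses its function, despite arriving in the correct compartment. The reason is unknown.

Microscopists face the reverse surprise. Inactive Parkin is normally recruited poorly to damaged mitochondria, but a self-associating tag restores its accumulation, probably by letting molecules dock in groups. These cases need not share a mechanism, but in both, a tag's effect belongs to the particular combination tested.

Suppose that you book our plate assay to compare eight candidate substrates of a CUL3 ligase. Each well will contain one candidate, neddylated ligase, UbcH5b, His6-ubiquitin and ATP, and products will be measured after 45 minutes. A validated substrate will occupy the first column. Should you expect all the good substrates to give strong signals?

The plate contains eight new combinations with a tagged protein, and only a ninth has been validated. Because an attachment can remove or create contacts, success does not automatically carry over. Your first column is like the tolerant fungal protein, and any candidate could be like its relative. Parkin shows that gains are possible, but the effect known for His6-ubiquitin is a loss, which would drop real substrates from your list.

Some good substrates may therefore look weak. With an SCF ligase, this tag can markedly reduce modification of one substrate while sparing another, despite identical reagents. The evidence is thin, and for CUL3 it is grounds for checking only.

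Count ligase-dependent signals as positives. Before interpreting weak or blank wells, ask us to run those candidates and the validated substrate with equal concentrations of tagged and untagged ubiquitin, using the same E2. A selective tag effect should appear as improvement in a candidate but not in the control. For any ranking, send substrate antibodies so that we can measure initial conversion rates with untagged ubiquitin.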